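Glance at a micrograph of septin filaments purified from bacteria, and you might call their regular bumps protein domains. They are probably lipid, carried through purification on regularly spaced binding sites. The picture alone cannot tell you which.

Read a pollen counter hastily and you'll overrate viability, because stained blobs, probably leaked cytoplasm, register as living grains. A minimum size can remove those. Both mistakes come from trusting a likeness without testing the material.

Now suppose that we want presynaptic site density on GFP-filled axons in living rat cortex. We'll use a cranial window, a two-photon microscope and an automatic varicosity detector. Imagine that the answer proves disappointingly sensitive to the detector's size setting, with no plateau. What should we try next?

Once again we're sorting by form, and if different objects overlap in form, no setting separates them. Our bumps and blobs would be mitochondrial or hollow swellings. A lenient setting would count them as synapses, while a strict one would discard real boutons. So the pollen remedy may fail us.

In fixed mouse axons, even large swellings can lack synapses, and synapses can lie between swellings. Labs disagree on the extent, and in living rats we must check. Freeze one setting, image axons and vessels, then fix the tissue and find those axons by volume electron microscopy. Multiply our density by the fraction of detections that are synaptic, and divide by the fraction of presynaptic sites detected. If we can't, we report varicosities, with a range spanning stated assumptions about both errors.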